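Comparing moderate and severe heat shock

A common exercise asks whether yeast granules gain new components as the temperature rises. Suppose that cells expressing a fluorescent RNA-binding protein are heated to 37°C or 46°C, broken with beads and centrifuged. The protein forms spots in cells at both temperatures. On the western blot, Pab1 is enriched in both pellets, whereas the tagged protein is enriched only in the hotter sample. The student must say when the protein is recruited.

Answering "only at 46°C" confuses surviving extraction with being recruited. Mild-heat foci can shed a protein during lysis while Pab1 still sediments.

Repeat the experiment, crosslinking half of each culture after stress and before lysis. Use 1% formaldehyde for 1 hour on ice, followed by 0.1 M glycine. Fractionate both halves and heat in sample buffer for 20 minutes at 95°C before blotting. Enrichment over matching unstressed cells that appears only with fixation suggests a fragile association. This remedy is little tested, so confirm that cytosolic Pyk1 stays soluble.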